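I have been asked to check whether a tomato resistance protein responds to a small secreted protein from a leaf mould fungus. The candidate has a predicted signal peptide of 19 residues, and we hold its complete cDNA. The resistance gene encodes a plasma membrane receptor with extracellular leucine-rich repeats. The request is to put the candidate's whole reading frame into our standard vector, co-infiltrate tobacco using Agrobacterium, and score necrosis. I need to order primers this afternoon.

The receptor's leucine-rich repeats are outside the cell, so that is where the candidate has to go. It needs a functional signal peptide, and the requested construct already includes its own.

When would I want more than one construct? That need arises with intracellular resistance proteins, where I would remove the signal peptide to keep the effector inside the cell. I would then be choosing the first residue myself, and an overlong prediction could make me discard something needed for stability or recognition. Leaving the protein whole can also fail in that setting, which is the reason for comparing it with staggered truncations.

Here I am choosing no boundary. The plant's secretory machinery will do the cutting, and export is exactly what I want. Deleting the signal peptide would only keep the protein away from its receptor.

I will order one primer pair, spanning the native start codon through the stop, and clone as requested. I will infiltrate with and without the receptor gene, include a known recognised pair, and look for repeatable necrosis that requires the receptor.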